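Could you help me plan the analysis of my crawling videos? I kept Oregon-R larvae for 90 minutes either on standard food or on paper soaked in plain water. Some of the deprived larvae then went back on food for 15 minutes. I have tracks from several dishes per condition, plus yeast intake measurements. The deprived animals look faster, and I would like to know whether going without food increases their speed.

Thirst complicates this kind of experiment when larvae are deprived on concentrated sugar, which draws water out of them. Yours had plain water throughout, so that explanation does not apply and you need no extra rehydration group.

Go ahead with the ordinary analysis. Average speed within each dish, then compare fed, starved and refed conditions using dishes as replicates. If starved larvae are faster and refeeding brings them back toward baseline, report an effect of food deprivation. Keep that wording, since you withheld every nutrient, and present yeast intake as the measure of protein appetite.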